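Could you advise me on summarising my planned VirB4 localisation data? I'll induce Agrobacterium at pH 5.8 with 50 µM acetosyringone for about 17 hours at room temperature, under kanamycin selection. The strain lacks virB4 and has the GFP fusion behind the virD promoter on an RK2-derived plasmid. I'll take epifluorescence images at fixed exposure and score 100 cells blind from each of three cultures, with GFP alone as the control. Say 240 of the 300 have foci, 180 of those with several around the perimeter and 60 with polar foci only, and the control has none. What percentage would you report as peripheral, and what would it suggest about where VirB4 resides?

If this localisation later proved wrong, the step to revisit would be the substitution of the fusion for native VirB4. Diffuse GFP shows that the fluorophore alone does not form foci, but it cannot reveal whether excess fusion protein aggregates or occupies abnormal sites.

For overexpression to change your reading, it would have to create several peripheral foci in most cells. That seems unlikely here. RK2 derivatives have modest copy numbers, the virD promoter responds to the same VirA/VirG system as the virB operon, and there is no native VirB4 competing for assembly sites. Levels may differ somewhat from normal, but aggregates tend to collect at the poles, so they would more readily explain your polar-only minority than the main pattern.

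The other limit is that epifluorescence projects the whole cell into one image. A surface focus can look internal, and nearby foci can merge. This could move some cells between categories, but would hardly turn purely polar fluorescence into several lateral spots. It does mean that you cannot identify a particular membrane or infer a helical arrangement.

I would report that 60% of all cells scored (180/300) had multiple peripheral foci, 20% had only polar foci and 20% had none. Add that the peripheral pattern accounts for 75% of cells with foci (180/240), stating that denominator explicitly, and show the values for each culture alongside the absence of foci with GFP alone. This suggests that VirB4 resides mainly at multiple sites around the cell envelope rather than exclusively at the poles, consistent with its role as an inner-membrane-associated ATPase of the secretion system. Calling those foci working secretion complexes would need separate functional evidence.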